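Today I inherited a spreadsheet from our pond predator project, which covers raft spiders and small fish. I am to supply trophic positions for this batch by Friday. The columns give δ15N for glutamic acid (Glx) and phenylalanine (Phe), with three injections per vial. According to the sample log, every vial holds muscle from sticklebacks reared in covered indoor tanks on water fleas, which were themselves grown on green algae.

Does the mention of raft spiders change anything for me? It would if I had their tissue. Spiders seem to stretch the Glx−Phe spacing by around 1.9‰ where other consumers manage around 7.6‰, so without a term of their own they come out some 0.75 of a level short. But the log says these are fish, fed on water fleas, fed on algae. No link involves a spider, and I can do the ordinary calculation.

Algae are the only producers, which makes my baseline +3.4‰ and leaves no terrestrial share to estimate. I will average the injections for each vial and then use:

TP = 1 + (δ15N_Glx − δ15N_Phe − 3.4) / 7.64

For the intervals, I need the measurement error together with standard deviations of 0.9‰ on the algal baseline and 0.6‰ on the divisor.

I expect the fish to fall around 3, one level above their food. If they are far off, I will inspect the chromatograms and feeding records. Otherwise, the table can go out as calculated.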